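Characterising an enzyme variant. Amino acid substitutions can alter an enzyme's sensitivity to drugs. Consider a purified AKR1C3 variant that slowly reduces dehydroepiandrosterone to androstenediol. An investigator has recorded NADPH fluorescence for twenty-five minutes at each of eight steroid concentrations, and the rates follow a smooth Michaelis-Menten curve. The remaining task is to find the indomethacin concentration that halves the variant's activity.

This task calls for a stopped assay that measures product. Success with Km shows only that uninhibited rates are measurable. Indomethacin both slows the reaction and suppresses NADPH fluorescence, so signal loss without enzyme may exceed that with it. Subtraction then produces negative velocities, which no change of calibration scale can correct. Androstenediol, by contrast, is essentially absent until the enzyme makes it.

First verify that one product forms and that it accumulates linearly. Incubate triplicates with 0.1–100 µM indomethacin and steroid just under Km, including solvent controls and inhibitor-containing blanks. End all incubations after an identical interval with cold acetonitrile. Add internal standard, remove protein, extract into tert-butyl methyl ether, dry and silylate. Quantify by GC-MS against authentic androstenediol, confirming separation from substrate and its absence from blanks.

Calculate v = [product]/time and fit 100 × v/v₀ = 100/[1 + ([I]/IC50)^h], where v₀ is the control rate and h sets the steepness.

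Evidence for this failure is narrow. For a new variant or substrate, test it by collecting fluorescence traces and product measurements from the same wells.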